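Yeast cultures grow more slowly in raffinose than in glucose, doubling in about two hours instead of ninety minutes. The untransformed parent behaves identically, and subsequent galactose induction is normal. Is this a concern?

No, that is normal. Raffinose is a poorer carbon source than glucose, and yeast must first cleave it outside the cell with invertase, so a two-hour doubling time is healthy. The matching parent and normal induction show that your construct is not imposing a problem.

Just allow for it in your schedule. Going from OD600 0.1 to 0.5 will take a little under five hours, plus some lag if the cells come straight from glucose. For a morning induction, start from a growing raffinose preculture and remember that 16 hours gives about eight doublings, so an inoculum near OD600 0.002 should be about right. Setting up a second flask at three times that density covers a slow start.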